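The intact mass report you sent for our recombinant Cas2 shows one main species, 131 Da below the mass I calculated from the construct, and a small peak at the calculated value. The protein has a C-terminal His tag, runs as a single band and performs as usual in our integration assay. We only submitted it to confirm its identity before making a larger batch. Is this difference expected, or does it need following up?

Yes, this is expected, and it needs no follow-up. A loss of 131 Da matches removal of the initiator methionine, which methionine aminopeptidase routinely carries out during expression in E. coli. The main species is your Cas2 starting at residue two, and the small peak at the calculated mass is the fraction that kept its methionine. Incomplete removal is common, particularly with strong overexpression.

You can check this against your construct in a moment. Removal is favoured when the second residue is small, meaning alanine, glycine, serine, proline or cysteine, and is often partial with threonine or valine. Because your tag is at the C terminus, it leaves the protein's own N terminus exposed to this processing. Recalculate without the first methionine and the value should match the main peak, using average mass or monoisotopic mass to match the report. Only if the second residue were bulky or charged would I look again, first by checking the plasmid sequence against the file used for the calculation, then by peptide mapping if it remained unexplained.

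Together with the single band and normal integration activity, the two masses give you good confirmation of identity, so go ahead with the larger batch using the same expression and purification conditions. There is no need to separate the two forms. Their proportions may shift a little with scale or induction conditions, which is very unlikely to affect your assay. Methionine doesn't contribute to absorbance at 280 nm, so your molar extinction coefficient stays the same, and the change in molecular weight is only around 1% for a typical Cas2.

Record both masses in your batch notes, with the main one labelled as lacking the initiator methionine, so the next person doesn't puzzle over it. It's also worth keeping a few frozen aliquots of the current preparation to run beside the new batch in your first integration assay.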